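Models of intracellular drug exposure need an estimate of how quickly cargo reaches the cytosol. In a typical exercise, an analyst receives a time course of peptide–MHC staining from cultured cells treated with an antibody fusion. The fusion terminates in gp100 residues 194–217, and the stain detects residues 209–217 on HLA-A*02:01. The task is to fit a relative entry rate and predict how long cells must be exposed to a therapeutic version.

The fitted rate could be far too high, because an epitope at a fusion's very end can occupy surface MHC-I without uptake. Repeat the time course with 13–16 native residues after position 217, making presentation depend on proteasomal cleavage. Tails shorter than seven may yield no presentation at all. As these lengths are established for only one epitope, compare several. Select the strongest reporter that stains cells after 18 hours at 37 °C but not after 3 hours at 4 °C. Fit the model once an escape-deficient version gives only background.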